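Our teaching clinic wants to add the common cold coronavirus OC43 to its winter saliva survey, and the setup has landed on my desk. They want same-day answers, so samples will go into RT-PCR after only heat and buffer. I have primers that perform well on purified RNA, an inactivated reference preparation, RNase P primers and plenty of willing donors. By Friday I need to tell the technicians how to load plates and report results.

The usual routine would be to vortex, load immediately and accept any negative with a good RNase P curve. That has two flaws. Vortexing suspends debris that can delay the viral Ct beyond the cutoff, most likely by inhibition. RNase P can also come up normally while the viral target is lost, so nobody would notice.

My instructions will start with 30 minutes at 95 °C, cooling with lids shut, and mixing in an equal volume of 2× TBE-Tween. Then comes the line I will underline: leave the tubes upright on the bench, at room temperature, for at least five minutes, and sample only the liquid on top. Each well gets 5 µL of that with 15 µL of master mix. Nobody flicks a tube or pipettes it up and down between wells, and stirred sediment means another wait. I won't offer centrifugation as a shortcut until I have tested it.

I can't promise a gain for OC43. Reports from other labs conflict, and the support comes from spiked SARS-CoV-2 saliva with SYBR Green. So I will confirm that my primers work in saliva itself and choose a cutoff using our standard curve and detection limit. Then I will dose a few dozen negative specimens with inactivated virus, about a million genome copies per mL, ahead of heating. I need them separate, because a pool would blur the troublesome donors. From replicates loaded both stirred and settled, I will count detections and subtract expected from observed Ct. With perfect doubling, the apparent loss is 2 to that power, making seven cycles a little over a hundredfold.

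For reporting, I will warn that settling leaves some false negatives, which cannot be spotted by eye. Technicians should investigate by spiking a second aliquot. If it fails, or the clinic still suspects infection, we extract RNA or swab the person. I won't count on reheating or diluting further.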